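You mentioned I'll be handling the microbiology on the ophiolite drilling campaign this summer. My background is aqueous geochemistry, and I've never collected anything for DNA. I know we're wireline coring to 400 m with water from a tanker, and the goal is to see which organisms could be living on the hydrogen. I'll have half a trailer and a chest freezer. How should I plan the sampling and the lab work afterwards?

Plan around contamination, because tanker water can carry far more cells than the rock. Add fluorescein at about 1 mg/L, filter a litre of supply and return water daily at 0.2 µm, and save lubricant samples.

Take 20 to 30 cm whole rounds every 10 to 20 m and at fractures, before logging. Wear gloves, double bag and freeze immediately. Refrigerate splits under nitrogen for hydrogen incubations. Ship frozen samples on dry ice for storage at −80°C.

Afterwards, remove exteriors in a clean hood, check interiors for tracer, and crush aseptically. Extract 5 to 10 g, practising on spiked spare core because serpentinite binds DNA.

Run 16S qPCR and sequencing alongside fluids and field and extraction blanks, all with primers covering bacteria and archaea. Methanogens would fit your chemistry, but can also be contaminants that published lists miss, so compare their exact sequences with these controls before calling them residents. Then search metagenomes from the cleanest samples for hydrogenases. If yields fail, filter purged borehole water.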